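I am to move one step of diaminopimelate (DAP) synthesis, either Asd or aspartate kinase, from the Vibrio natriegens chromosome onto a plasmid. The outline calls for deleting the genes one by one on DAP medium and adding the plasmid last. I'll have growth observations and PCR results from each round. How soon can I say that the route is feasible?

Declaring success after an early deletion would credit DAP for a surviving isozyme's work. Removing the last active gene yields no mutants even with DAP. Why is unknown, and the scant evidence covers one strain, so I'll check mine.

I'll run that final deletion in two strains together, one already complemented and one carrying empty vector and fed DAP, lysine, threonine and methionine. Only PCR-confirmed, DAP-dependent mutants from the fed strain will justify the outline. Without them, I'll pursue complementing first, although its success here isn't established.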